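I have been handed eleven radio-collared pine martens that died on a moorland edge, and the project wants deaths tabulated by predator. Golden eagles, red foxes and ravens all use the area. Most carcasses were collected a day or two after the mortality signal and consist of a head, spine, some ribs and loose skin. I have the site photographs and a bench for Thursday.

Normally I would skin them and count wounds that bled, but birds can eat those wounds within hours, so I would probably undercount eagles. A marten that bit back might still hold feathers, so the mouth comes first.

Before moving each head, I will note whether the jaws are closed, since that makes later entry less likely. Then I will search the teeth, cheeks, tongue and throat. Any feathers get photographed in place, lifted with clean forceps and stored dry, apart from site feathers. They need specialist or DNA identification, because martens eat birds and ravens shed feathers.

Next I will swab wound margins and skin the head and forequarters, checking the nape, shoulders and underside of loose skin. An intact skull will not exclude an eagle, and severed ribs could be eagle feeding, so I will look for tooth marks.

Talon wounds with hemorrhage mean eagle predation. Eagle feathers in the mouth, with nothing suggesting another killer, mean probable. Feeding signs alone mean undetermined. This rests on scant Arctic fox evidence, so I will check the photographs for tracks and give totals with and without probables.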